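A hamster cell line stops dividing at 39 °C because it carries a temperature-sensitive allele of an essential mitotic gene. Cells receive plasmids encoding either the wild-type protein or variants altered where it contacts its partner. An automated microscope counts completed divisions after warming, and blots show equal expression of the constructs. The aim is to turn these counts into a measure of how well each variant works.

Repeat the imaging with the host's own protein depleted, confirming its loss on a blot that distinguishes it from the plasmid product. The reason follows from how the counts arise.

Division requires working complexes, but heat may inactivate the resident protein without stopping its binding. Let M, R and P be the free concentrations of variant, resident and partner, with dissociation constants Km and Kr. At equilibrium, the complexes have concentrations MP/Km and RP/Kr. The variant's share of occupied partner is therefore:

share = (M/Km)/(M/Km + R/Kr).

Equal expression does nothing to offset a larger Km, so a weak binder loses share and looks worse than it really is at 39 °C. As R approaches zero, its share approaches one, and its binding may suffice.

Compare both hosts at 39 °C. Recovery confined to weak binders suggests competition, while a remaining defect belongs to the variant.

The derivation omits self-assembly. If the protein forms oligomers, resident subunits may conceal defects, so retest successful variants too. Findings differ between laboratories, and this comparison checks whether either bias affects your cells.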